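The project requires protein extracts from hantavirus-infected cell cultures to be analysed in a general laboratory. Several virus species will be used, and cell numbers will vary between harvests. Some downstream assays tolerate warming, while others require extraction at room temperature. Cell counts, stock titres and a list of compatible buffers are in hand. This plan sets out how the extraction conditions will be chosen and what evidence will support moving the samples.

All release decisions will be based on treated infected cells. A reagent's denaturing power and its performance against free virus can both give false reassurance. In particular, unheated 1% SDS is effective on free hantavirus yet can leave monolayers infectious.

1. Begin with a 30-minute exposure to 0.5% NP-40 at room temperature. Although gentler, it is the better prospect. Do not assume that 1% Triton X-100 or 8 M urea will serve, since both can leave survivors.
2. Where the assay allows, add heat and validate the heated lysate as a separate condition. Five minutes at 60°C is a starting point drawn from free virus, whereas 56°C can be insufficient even with longer exposure.
3. For every virus, treat replicate infected cultures with the final buffer, including all additives. Pair the maximum cell load with the minimum volume.
4. Clear the reagent by diluting and ultrafiltering at 100 kDa, then repeating both operations.
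5. Carry a saline-treated infected culture through identical handling. Add a low dose of virus to processed uninfected lysate to reveal inhibition by retained micelles. Interpret the run only if both yield virus.
6. Incubate the retained fractions with fresh cells for at least 7–9 days, preferably passaging further. Read the supernatants by immunostained plaque assay, as cell appearance is unreliable.
7. Record pass or fail, with any positive treated replicate counting as failure. Multiplication during culture prevents these titres from measuring the original kill.
8. Express any negative from direct cell-free titration as a minimum log reduction, calculated as log10(control titre / detection limit). Check this span before comparing species, because a narrower assay can hide survivors.

The basis for these starting conditions is limited, and a negative is only as good as the assay's sensitivity. Tissues, detergent mixtures, different concentrations and other virus families each need their own testing. Nothing will leave containment without local validation and biosafety authorisation.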